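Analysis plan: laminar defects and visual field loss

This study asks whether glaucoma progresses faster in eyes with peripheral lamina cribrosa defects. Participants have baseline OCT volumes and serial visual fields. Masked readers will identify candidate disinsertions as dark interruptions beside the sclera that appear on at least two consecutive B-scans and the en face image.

These criteria also admit intact tissue darkened by scleral birefringence, because conventional OCT captures just one polarization component. Each candidate will therefore undergo polarization-diversity imaging with balanced reference powers. After locating the interruption in the conventional-like combination of the complex channels, |E1 + E2|², readers will assess the same slice in the polarization-independent combination, |E1|² + |E2|². Only interruptions that persist without shadowing will qualify as structural, and those that close will be labeled artifacts. Untested candidates will be reported separately as suspected defects, with birefringence artifact not excluded.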